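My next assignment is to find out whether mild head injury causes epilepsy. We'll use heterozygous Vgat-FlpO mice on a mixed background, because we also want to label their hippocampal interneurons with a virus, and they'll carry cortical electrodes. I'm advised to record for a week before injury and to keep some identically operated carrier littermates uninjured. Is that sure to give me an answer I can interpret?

Without those additions, I could call a mouse's epilepsy post-traumatic when it was there before the injury. In one C57BL/6N colony of this line, around half the adult carriers seize after just the hippocampal injection and implant. Nobody knows why. Our background and purpose are different, so I can't borrow that fraction, but I can't assume zero either.

Will the advice help, then? Yes. A seizure recorded before injury cannot have been caused by it, and the uninjured carriers show what our mice do anyway. It won't certify an individual as healthy, since a week of cortical EEG can miss infrequent or deep events, and it hasn't been shown to beat other designs.

I'll book two weeks for recovery, one for continuous baseline video-EEG, and at least four after injury or sham treatment, scoring week by week. If every baseline is clean and only injured mice develop persistent seizures, I'll report evidence of new epilepsy. If any seize beforehand, I'll compare the two groups' changes and say at most that injury aggravated it.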